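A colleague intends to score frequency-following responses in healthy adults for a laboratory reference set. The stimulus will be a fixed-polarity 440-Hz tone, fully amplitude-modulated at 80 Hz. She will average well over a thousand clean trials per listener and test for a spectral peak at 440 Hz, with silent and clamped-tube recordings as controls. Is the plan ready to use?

The point to consider is whether testing the carrier alone will leave responders uncounted. That occasionally happens with a 220-Hz tone modulated at 40 Hz, where a healthy adult can pass at the 260-Hz upper sideband without passing at the carrier. The evidence for that pattern is slim and specific to that stimulus.

Her tone is 440 Hz modulated at 80 Hz, for which the carrier can be expected to suffice in healthy adults. Her averages will also contain plenty of trials. Adding the 520-Hz sideband would give noise another opportunity to pass, with no expected gain in listeners detected.

The controls are the right ones. Silence will show whether her test keeps to its intended false-positive rate, and clamping will expose electrical leakage from the stimulus. If someone has no significant peak, she should review the noise and accepted trial count and write "not detected," which does not establish impairment. She should go ahead and score at 440 Hz as planned.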